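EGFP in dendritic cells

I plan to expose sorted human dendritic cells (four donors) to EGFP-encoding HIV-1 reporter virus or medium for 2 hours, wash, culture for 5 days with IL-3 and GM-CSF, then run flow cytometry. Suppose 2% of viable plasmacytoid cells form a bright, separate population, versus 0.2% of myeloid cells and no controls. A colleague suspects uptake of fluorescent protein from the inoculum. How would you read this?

My first question is whether enough protein could be carried in, and last long enough, to make these cells bright. Virus stocks can contain EGFP from producer cells, and dendritic cells do sample their surroundings. Roughly, rising above autofluorescence takes thousands to tens of thousands of molecules per cell, and a bright population suggests a hundred thousand or more. Even at a generous 1 µg/ml of EGFP, a cell drinking a whole picolitre would acquire only about 20,000 molecules.

That supply ends at the wash, leaving 120 hours for loss. Even with a cytosolic half-life of about a day, only around 3% would remain, and acidic endosomes would generally quench and degrade it faster. Swallowed debris could deliver more, but faces the same fate. A cell expressing the reporter, meanwhile, has a day or two for reverse transcription and integration, then several days to accumulate protein.

The pattern also points towards expression. Uptake should give a broad, dim shift, probably strongest in the more endocytic myeloid cells. Here I have a discrete bright minority, ten times commoner among plasmacytoid cells. Autofluorescence is an unlikely substitute, given viability gating and negative controls, although the 0.2% needs enough events to be precise: it is only 20 cells per 10,000.

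I would read this as new EGFP synthesis following infection in about 2% of surviving plasmacytoid cells, and in roughly tenfold fewer myeloid cells under these culture conditions. Protein from the inoculum is very unlikely to explain it. A reverse transcriptase inhibitor control should abolish the bright population and would answer the colleague directly, but my reading does not wait on it. Fluorescence alone does not show that the cells release infectious virus.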